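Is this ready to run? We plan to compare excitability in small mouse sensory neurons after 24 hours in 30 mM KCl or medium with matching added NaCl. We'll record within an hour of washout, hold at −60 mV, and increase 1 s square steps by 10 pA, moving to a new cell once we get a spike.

Most people would ask about osmolarity, but your NaCl control covers that. My concern is that each cell has to succeed just once, under easy conditions. A system with capacity to spare can do that after losing a good deal. Mice can perform tasks normally with a receptor missing from many neurons in the relevant brain region, possibly because the rest suffice.

Your easy task is the abrupt step, which probably fires the cell before its reduced sodium current can inactivate. After this treatment, the smallest effective step, or rheobase, often changes little, although cells need more current on ramps and mostly stop firing repeatedly. You could wrongly report no effect.

Add ramps before you start, since the inactivation they cause is probably what makes them informative. Give every cell 1 s ramps, raising the peak by 10 pA up to 1 nA, as well as your steps. If a cell fires only to steps, count it as a ramp nonresponder and keep it in the analysis. After the first step-evoked spike, stay on the cell and count spikes at two, three and four times rheobase.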